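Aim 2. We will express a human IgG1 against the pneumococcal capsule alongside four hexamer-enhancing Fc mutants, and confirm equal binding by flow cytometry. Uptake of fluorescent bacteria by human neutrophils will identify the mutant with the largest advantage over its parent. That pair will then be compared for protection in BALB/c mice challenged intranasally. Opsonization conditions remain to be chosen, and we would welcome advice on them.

Review. The candidates will be selected in one setting and proved in another, and they depend on a partner that each setting supplies for itself. When that partner comes from different species in the two stages, the distance between candidates may change, because an improvement is only as large as the original's shortcoming with that particular partner.

Here the partner is complement. The natural choice for human antibodies and cells would be human serum, but a wild-type IgG1 that looks almost inert there can drive uptake in mouse serum and protect mice, probably because it works better with mouse complement. A gap above 25-fold in human serum can be nearer threefold in animals. The evidence covers only one antibody family, but the applicants risk designing their experiment around a contrast that is far too large.

I recommend putting 2.5% BALB/c serum in the selection assay itself, since that is enough to support uptake by human neutrophils. Run 2.5% pooled human serum, depleted of IgG and IgM, in parallel. Titrate parent and mutants twofold from 8 µg/mL, and repeat every candidate with each serum heated at 56°C for 30 minutes. Choose the mutant from the mouse curves, and give the parent to mice at both the mutant's dose and three times that dose.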